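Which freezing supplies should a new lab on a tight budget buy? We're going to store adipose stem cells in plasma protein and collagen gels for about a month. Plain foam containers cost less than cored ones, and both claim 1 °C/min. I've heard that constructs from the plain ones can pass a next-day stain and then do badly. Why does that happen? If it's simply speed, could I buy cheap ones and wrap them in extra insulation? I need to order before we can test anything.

The cause hasn't been established. Coreless foam can reach −80 °C in less than an hour, while a cored container takes more than three. Fast cooling may injure the cells, but differences between cell or gel batches could also account for the poorer recovery, and insulation would do nothing about those.

The pattern itself is clearer. Viability looks alike at 24 hours. By 96, constructs from the faster container have around three times the dead fraction, a quarter of the IL-8 and no rise in density, although about 90% of cells are still alive.

I would buy one cored container. Once the lab is running, do this:

1. Load it and log a dummy vial of medium on repeated runs. You want roughly 30 minutes, or somewhat more, from −10 to −40 °C.
2. Seed pieces about 1 cm across at 1.2 × 10⁵ cells/mL of gel and culture for 72 hours. Reserve unfrozen controls.
3. Hold the others in medium with 10% DMSO, inside the container, at about 5 °C for 20 minutes.
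4. Freeze and store at −80 °C. Don't economize with −40 °C storage, which harms growth and secretion even after slow cooling.
5. Thaw to 37 °C, wash in phosphate buffer and give each piece 2 mL of medium.
6. At 24 and 96 hours, count total nuclei with Hoechst 33342 and dead nuclei with TO-PRO-3 in ten Z-stack fields. Record gel dimensions, as shrinkage can raise next-day density by a third to a half.
7. Run IL-8 and VEGF ELISAs. IL-8 is the more useful early signal.
8. Look for a steady dead fraction, increasing numbers and accumulating secretion, accepting levels below unfrozen controls.

If you later try a cheap container and it runs much faster, split one batch between the two and keep it if both halves recover well. For this order, get the cored container, a thermocouple logger and the assay reagents.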